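A speech researcher would naturally assume that software set to remove all vowel variation sends none to the speaker's headphones. Much can remain, probably from imperfect tracking and filtering, and it takes a recording of the output to show how much.

Cell biologists make a comparable assumption about fibroblasts immortalised with large T, a viral protein that inhibits the damage regulator p53. Severe, lasting DNA damage still induces p53's targets, probably by activating enough of the restrained protein. These cases share a pattern: the shutdown is declared, but what survives it goes unmeasured.

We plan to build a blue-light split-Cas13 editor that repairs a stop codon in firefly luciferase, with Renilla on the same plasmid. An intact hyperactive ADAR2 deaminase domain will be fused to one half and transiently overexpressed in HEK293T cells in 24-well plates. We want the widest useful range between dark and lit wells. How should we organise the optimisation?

Our declared shutdown is darkness. Like large T, it leaves the protein in place, and here that protein is abundant and fully active. Dark wells will read high, and we could wrongly blame the guide.

Overexpressed hyperactive deaminase restores the reporter unguided, while the targeting guide adds only slightly. E488Q/T490A increases both induced editing and leak, so work in this order:

1. Measure reporter alone, plus deaminase half, plus guide, and then the complete editor in darkness and light. Normalise to Renilla.
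2. If the deaminase half supplies most of the background, compare wild-type and hyperactive variants at matched expression.
3. Keep the best light-to-dark ratio that gives enough editing.
4. Only then vary spacers, including 50-nucleotide designs, in both light and darkness.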